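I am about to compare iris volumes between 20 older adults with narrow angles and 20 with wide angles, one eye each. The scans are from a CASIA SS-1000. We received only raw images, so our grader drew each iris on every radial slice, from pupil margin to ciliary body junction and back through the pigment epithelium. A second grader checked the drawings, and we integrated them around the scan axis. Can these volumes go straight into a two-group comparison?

Yes, use them as they are. Iris volumes from this instrument need extra care when the software has drawn the boundaries. It tends to stop short at the dim root and where the pupil margin meets the lens, leaving the total roughly 3 µL low. Your boundaries were drawn by a person, already include those regions, and have been checked. That source of bias is absent, and adding an allowance for it would count the same tissue twice.

Plot the volumes by group, and look for strong skew or data entry mistakes. If the distributions are reasonable, run Welch's t-test and report the difference in means with its 95% confidence interval. The standard error of that difference is √(s₁²/20 + s₂²/20), where s₁ and s₂ are the group standard deviations. If your plan calls for adjusting for age or pupil diameter, use linear regression with those covariates.

In the methods section, describe the landmarks your graders followed, since placing the root always involves some judgment.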